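Electrodeposition is used to wrap live bacteria in gel: an electrode oxidizes a dissolved mediator, which then crosslinks a polymer. With little mediator, longer runs make almost no gel, probably because the cells consume the oxidized form first.

In fly wings, an overexpressed active receptor can lower the signal it should raise, probably by depriving a native receptor of their common partner. In each case, one user apparently exhausts what another requires.

**Exercise**

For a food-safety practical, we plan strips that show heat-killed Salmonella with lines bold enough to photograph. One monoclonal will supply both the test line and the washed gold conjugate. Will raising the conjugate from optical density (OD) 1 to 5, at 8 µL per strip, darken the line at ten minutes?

**Solution**

Bacterial epitopes are the common supply, like the mediator or partner. The conjugate reaches them first and may leave too few for capture, making positives look negative. But gold also provides the color, so competition alone cannot predict the outcome. On limited evidence, Salmonella strips can improve up to OD 4–6, whereas some viral strips do best near 0.5. A darker line is plausible, but findings are mixed.

Because extra conjugate or extra antibody per particle can weaken a line when the same antibody does both jobs, vary the two together before class. Test 0.5–2 times the minimum stabilizing loading across OD 0.5–8, keeping to 8 µL. Include duplicate weak positives and blanks, and use the darkest stable condition without background.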